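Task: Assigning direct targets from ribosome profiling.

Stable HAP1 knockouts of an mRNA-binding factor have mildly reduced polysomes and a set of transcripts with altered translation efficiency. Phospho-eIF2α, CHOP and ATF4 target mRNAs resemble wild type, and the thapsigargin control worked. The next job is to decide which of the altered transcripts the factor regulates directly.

Check first: Some changes could be secondary to a faint, sustained integrated stress response. Your markers can all miss that state, however well they register thapsigargin.

Procedure: Look for increased ATF4 footprints without a matching mRNA rise. Then introduce a reporter in which ATF4's two upstream open reading frames govern a red protein, while another copy of the promoter drives GFP. Keep transduction below half and sort uniformly. Give wild type and independent clones vehicle or ISRIB, starting at 500 nM for 24 hours. On four days, collect 5,000 or more single cells per sample by cytometry. Divide each median red/GFP ratio by that day's wild-type vehicle value, and examine the colors separately too.

Decision: The response is active if clones repeatedly score above 1 and both ISRIB and restoring the factor move them toward wild type. ISRIB may lower wild type too, so test the genotype-by-treatment interaction. Evidence for this approach is narrow, so let daily variation guide further replication.

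If the response is active, repeat profiling with ISRIB and flag transcripts that recover as probably indirect. The remainder still need evidence of direct regulation.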